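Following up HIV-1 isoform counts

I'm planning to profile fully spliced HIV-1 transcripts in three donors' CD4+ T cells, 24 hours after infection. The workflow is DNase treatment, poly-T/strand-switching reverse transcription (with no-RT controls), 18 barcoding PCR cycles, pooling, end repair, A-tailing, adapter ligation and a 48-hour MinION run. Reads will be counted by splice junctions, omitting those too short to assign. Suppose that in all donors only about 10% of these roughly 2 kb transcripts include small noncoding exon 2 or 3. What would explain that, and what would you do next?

Could the workflow be losing transcripts that contain these exons? Exons 2 and 3 add only about 50 and 74 nucleotides, roughly 2.5% and 4% of a 2 kb molecule. That is too little for length bias to turn a common isoform into a rare one. Both exons lie near the 5′ end, so truncated cDNAs could miss them, but you omit unassignable reads, and inclusion and skipping require almost the same read length to call. Both are also long enough to recognise in nanopore reads.

Low inclusion fits ordinary HIV-1 splicing. These exons have weak flanking splice sites and are restrained by silencer elements, so the major donor, D1, usually joins directly to the downstream acceptors for tat, rev and nef. Agreement across three donors supports that reading.

The explanation is that most fully spliced transcripts really do skip both exons. I would next tabulate exon 2, exon 3 and double inclusion by donor and transcript type, and report about 10% inclusion in this class at 24 hours.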